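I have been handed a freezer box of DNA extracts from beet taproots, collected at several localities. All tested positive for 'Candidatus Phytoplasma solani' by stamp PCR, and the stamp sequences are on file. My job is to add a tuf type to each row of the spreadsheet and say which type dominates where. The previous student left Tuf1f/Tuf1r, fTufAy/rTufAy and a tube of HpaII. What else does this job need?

Above all, I need a second primer system ready, because the standard nested PCR can miss nearly half of infected taproots. Wherever its 940 bp band is faint or missing, I will return to the original extract and run fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before considering repeats or re-extraction. That should recover most failures. A gradient on a known positive will give me annealing temperatures.

I must also order TaiI, since HpaII alone would let me record tuf-d as tuf-b. Every product gets two separate digests, HpaII at 37°C and TaiI at 65°C. I will read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references made with matching primers, because the amplicon lengths differ.

Sequencing each multilocus genotype and random samples from each locality will check my calls. I will report how many samples each system typed and keep double failures as partial genotypes.

The evidence for this rescue is narrow and the failures are unexplained, so I would try a subset before dropping the standard primers altogether.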